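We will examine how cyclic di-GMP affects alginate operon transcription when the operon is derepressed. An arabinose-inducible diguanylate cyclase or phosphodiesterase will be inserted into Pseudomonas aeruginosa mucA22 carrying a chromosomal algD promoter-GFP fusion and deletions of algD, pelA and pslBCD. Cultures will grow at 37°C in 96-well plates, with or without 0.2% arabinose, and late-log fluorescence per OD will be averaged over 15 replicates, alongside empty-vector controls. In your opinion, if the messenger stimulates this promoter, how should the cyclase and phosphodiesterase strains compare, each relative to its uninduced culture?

Fluorescence per OD will follow algD promoter activity provided that induction changes little else about the signal or the cells. The mucA22 allele frees AlgU to drive the promoter, while the algD deletion prevents alginate from thickening the culture and removes any feedback from its synthesis.

The Pel and Psl deletions deserve thought because these polymers are both controlled by cyclic di-GMP and, particularly for Psl, able to feed back on its level. Their loss could shift the baseline or the size of the response. However, induced and uninduced cultures carry identical deletions, and the enzymes alter the messenger directly. Creating or reversing a response would require a strong, unrelated effect that appears only on induction, which is unlikely. Keeping the polymers would be the greater hazard, since cyclase induction would cause clumping and wall attachment that distort OD.

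Arabinose could in principle act as a nutrient or osmolyte, but P. aeruginosa does not appreciably grow on it, and 0.2% is only about 13 mM. The empty-vector cultures would reveal any direct effect. Leaky expression without arabinose could narrow the contrasts, but would not reverse them.

The plate and medium also matter, because limited aeration can slow GFP maturation and iron limitation encourages fluorescent pyoverdine. To mislead, these effects would have to differ with induction and rival the output of a strong, derepressed promoter. That is unlikely in late-log cultures read at similar densities with GFP-appropriate filters.

If the messenger stimulates the promoter, the induced cyclase strain should show higher fluorescence per OD than its uninduced culture, and the induced phosphodiesterase strain should show lower fluorescence, with little change in the empty-vector control. The shifts need not be symmetrical, since the promoter is already active and existing GFP takes time to dilute through growth.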